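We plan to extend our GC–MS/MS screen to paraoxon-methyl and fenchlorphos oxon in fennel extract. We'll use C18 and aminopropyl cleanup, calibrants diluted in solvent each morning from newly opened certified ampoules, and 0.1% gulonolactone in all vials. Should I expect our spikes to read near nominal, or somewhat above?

Degraded standards would be the usual worry, but fresh ampoules take care of that. I'd look instead at the fact that only your samples contain plant material. Accompanying substances can reduce a response that clean calibrants give in full. Something comparable happens when oxidized biochar sheds material that shifts a dye's spectrum, probably making the dissolved dye read low.

Fennel constituents could likewise leave you underreporting and passing bad lots. I can't say that they will, but don't count on oxon enhancement. In a ginseng, ginger and Japanese pepper preparation, both your compounds can read about half against solvent standards, even with gulonolactone in both. The protectant may itself cause this in combination with matrix, while improving analytes such as profenofos.

Run solvent standards, post-cleanup spikes and pre-extraction spikes in triplicate, with and without protectant. If the post-cleanup spikes read low, try protectant-free injection or fennel-matched calibrants, and require 70–120% recovery of an independent spike at your limit.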